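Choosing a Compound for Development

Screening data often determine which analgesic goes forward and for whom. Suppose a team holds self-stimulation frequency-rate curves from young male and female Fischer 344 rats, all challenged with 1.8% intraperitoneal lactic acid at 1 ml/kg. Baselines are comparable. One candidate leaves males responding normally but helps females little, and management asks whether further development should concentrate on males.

The shared concentration undermines this decision. Females need roughly a third of the male concentration for a comparable loss of maximal rate, so the candidate probably faced an easier test in males. Before choosing, titrate acid upward within each sex to similar, partial losses, anticipating 1.8% in females and 5.4% in males. Then retest, confirming baseline recovery between sessions and judging each sex separately. Keep females off 5.4%, which can virtually erase responding without recovery in two weeks. Support is limited and varies between laboratories, so confirm the ratio locally.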